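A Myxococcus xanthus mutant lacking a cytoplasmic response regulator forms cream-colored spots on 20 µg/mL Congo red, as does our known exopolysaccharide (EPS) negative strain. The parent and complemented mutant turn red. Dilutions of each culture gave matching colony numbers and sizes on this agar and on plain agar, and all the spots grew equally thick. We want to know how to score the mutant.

A quick reading of color would mistake poor growth for low EPS if the dye were inhibiting the mutant, as can happen with damaged envelopes. Bound dye scales roughly as biomass times EPS per unit biomass. Here, the count with dye divided by the count without is about one for every strain, and growth is equal. Biomass therefore cancels from the comparison, leaving a difference in dye-binding material. Read the plate in the ordinary way: score the mutant as qualitatively reduced in EPS, with the defect restored by complementation.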